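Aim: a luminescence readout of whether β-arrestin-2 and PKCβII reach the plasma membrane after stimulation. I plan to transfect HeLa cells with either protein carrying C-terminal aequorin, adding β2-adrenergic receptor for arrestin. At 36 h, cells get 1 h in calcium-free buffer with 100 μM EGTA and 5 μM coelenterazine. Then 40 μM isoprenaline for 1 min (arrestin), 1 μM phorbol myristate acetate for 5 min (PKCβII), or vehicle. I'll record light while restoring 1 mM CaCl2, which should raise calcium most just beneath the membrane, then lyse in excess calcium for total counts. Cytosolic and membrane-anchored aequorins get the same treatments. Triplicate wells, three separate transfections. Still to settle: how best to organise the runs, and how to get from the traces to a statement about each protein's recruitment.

Recruitment should appear as faster aequorin consumption when calcium returns, provided the compared wells experience similar calcium entry. The tag could hinder movement, but aequorin is smaller than GFP, which both proteins tolerate at their C termini. Modest slowing would reduce the response without erasing it.

A larger concern is whether drug effects on calcium entry cancel against the references. PKC activation can alter entry, and cells overexpressing PKCβII may respond more strongly than cells expressing aequorin alone. Because light rises roughly with the second to third power of calcium, a 30% calcium difference could change emission about twofold. References should therefore coexpress untagged PKCβII, or receptor plus arrestin. Restored calcium could also recruit PKCβII in vehicle wells, narrowing the contrast, although the early signal should still favour protein already at the membrane.

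Each transfection should be run as a complete block, interleaving drug and vehicle wells and staggering starts to equalise calcium-free and stimulation times. After background subtraction, light at each moment is divided by the counts remaining, including those released by lysis. This rate corrects for expression and consumption, and should be averaged over a fixed early window. Each transfection then supplies one drug-to-vehicle ratio per construct.

Recruitment is supported when the fusion's ratio exceeds that of its matched references and its rate moves from near the cytosolic value towards the membrane value. That is the likely result for both proteins. It should be reported as relative recruitment, since a small membrane pool can dominate the light.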